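A hasty reader of a mouse cytometry plot may count every Rorc-reporter cell lacking T cell receptor staining as an innate lymphoid cell, and be wrong severalfold. Many are T cells, which share the reporter and have lowered their receptor. Staining those same cells for CD5 exposes them.

Genetic tools can overreach too. Aldh1l1-CreERT2 is used to delete genes in astrocytes of the brain, but Schwann cells in tongue nerves also express Aldh1l1, so effects arising there may be misassigned. In each case, a label has more owners than its usual name suggests.

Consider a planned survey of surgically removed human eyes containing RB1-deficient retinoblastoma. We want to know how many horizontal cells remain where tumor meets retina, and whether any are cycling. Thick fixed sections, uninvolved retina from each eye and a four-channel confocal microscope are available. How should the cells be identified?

The task carries markers defined in healthy tissue into a diseased one, where cells in new states may express them and swell the count. PROX1 would be our reporter, horizontal cells the scarce target, and tumor cells the abundant intruders. We could end up describing surviving, dividing neurons where there is mostly tumor.

In RB1-null organoids, proliferating cone precursors do express horizontal and ganglion markers, suggesting expansion of neurons whose share by single-cell profiling falls. Patient tumor transcripts support the same suspicion here, but its extent must be measured.

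Combine PROX1, Ki67, a nuclear stain and a cone marker on one section. As with CD5, exclusion must be read cell by cell, which an adjacent tumor map cannot provide. This panel is unbenchmarked, so test RXRγ, CRX or OTX2 for labelling tumor while sparing horizontal cells in uninvolved retina. Using z-stacks, report the fraction of PROX1-positive cells carrying the cone marker. Score Ki67 in the remainder, and check cycling candidates for the progenitor marker VSX2.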